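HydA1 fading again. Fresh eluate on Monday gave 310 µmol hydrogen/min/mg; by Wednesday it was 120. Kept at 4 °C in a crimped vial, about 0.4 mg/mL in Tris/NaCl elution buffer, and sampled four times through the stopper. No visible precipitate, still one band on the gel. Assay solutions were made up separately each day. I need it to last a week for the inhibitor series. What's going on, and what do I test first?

My best bet is oxygen getting in through four punctures, with little or no dithionite left to scavenge it. An intact band and clear solution fit that, since oxygen destroys the H-cluster without cutting the protein. HydA1 may also fade faster without fresh dithionite even when kept strictly anaerobic. Less likely are adsorption or slow decay at 0.4 mg/mL, and differences between each day's assay solutions.

Rule out the assay first, since that's quickest, by retesting with fresh dithionite and methyl viologen at checked pH, alongside a hydrogen standard and a frozen reference if you have one. A Bradford will show whether protein has been lost to the vial. Oxygen damage is largely irreversible, so if activity stays low you need a fresh prep.

For the series, purify and store with 3 mM fresh dithionite and 1 mM DTT. Add 10% glycerol, concentrate anaerobically above 1 mg/mL, and flash-freeze single-use, gastight aliquots on day one. Check that one survives thawing, then use a new one daily and normalise to that day's uninhibited control. If an inhibitor reacts with either reductant, desalt anaerobically before preincubation.

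To confirm the cause, keep three spare vials at 4 °C for 48 hours: two in your old buffer, puncturing only one, and a third unpunctured with fresh dithionite. If only the punctured one fades, it's the sampling. If only the third holds up, dithionite is what was missing. If all fade, switch to thick butyl stoppers degassed for several days, and rely on the frozen stock.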